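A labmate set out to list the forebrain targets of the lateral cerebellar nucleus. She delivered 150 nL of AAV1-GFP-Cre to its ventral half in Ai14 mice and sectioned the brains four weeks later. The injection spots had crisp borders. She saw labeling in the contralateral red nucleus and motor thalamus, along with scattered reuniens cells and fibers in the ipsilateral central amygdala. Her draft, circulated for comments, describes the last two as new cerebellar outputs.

The ventral placement stands out, because it puts a sizable volume beside the superior cerebellar peduncle. Fluid favors white matter, and parabrachial neurons wrap around that tract. Both new outputs are known parabrachial targets, so crisp borders cannot settle their origin.

She should trace the peduncle rostrally and search all of the ipsilateral parabrachial nucleus, out to its external lateral part, then check the adjacent cerebellar, vestibular and cochlear nuclei. Red cells alone are ambiguous, since parabrachial neurons also receive cerebellar input. She needs GFP images taken at the same settings: nuclei as intense as the core point to infection, and nuclei as dim as ventrolateral thalamus point to transsynaptic labeling.

Mice with considerable infection or strong parabrachial pathway labeling should be excluded. For the others, she should record trace infection and ask whether the surprising labeling follows it.

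Future injections should be smaller and more dorsal, though this may miss real targets and no volume is proven safe. Her established targets stand. The other two remain unresolved until independently confirmed, for instance by retrograde tracing.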